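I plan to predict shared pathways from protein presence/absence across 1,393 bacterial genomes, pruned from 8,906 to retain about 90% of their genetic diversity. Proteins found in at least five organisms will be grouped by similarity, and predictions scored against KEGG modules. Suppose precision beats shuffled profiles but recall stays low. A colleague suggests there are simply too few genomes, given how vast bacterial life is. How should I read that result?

Profiling detects proteins that are gained and lost together, so its power depends on the number of independent gains and losses in your sample. The fraction of all bacteria sequenced matters much less. Could 1,393 genomes still be too few? For very rare families, yes, but KEGG modules mostly describe well-studied, reasonably widespread functions, and that many diverse genomes give them ample opportunity to show co-occurrence. Gains from extra genomes usually flatten by the hundreds, and restoring the ones you pruned would multiply the count about sixfold while adding only the last tenth of the diversity.

Other limits persist at any sample size. Nearly universal proteins have almost featureless profiles, unrelated enzymes can substitute for one another, some enzymes serve several pathways, and similarity grouping can merge paralogues with different jobs. All of these hide true partners.

Read the result as real functional signal from a method that recovers only the subset of pathway links whose members are inherited together. Too few genomes is an unlikely explanation for the low recall.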